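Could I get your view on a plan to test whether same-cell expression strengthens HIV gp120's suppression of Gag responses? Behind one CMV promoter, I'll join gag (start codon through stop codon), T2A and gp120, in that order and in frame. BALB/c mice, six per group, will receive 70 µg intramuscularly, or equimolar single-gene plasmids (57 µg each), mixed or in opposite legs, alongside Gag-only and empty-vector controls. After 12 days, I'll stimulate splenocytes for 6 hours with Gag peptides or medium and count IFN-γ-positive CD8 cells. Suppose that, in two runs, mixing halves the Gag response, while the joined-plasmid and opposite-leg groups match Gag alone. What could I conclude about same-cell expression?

My first thought is whether T2A changes how much of each protein you get, so let me follow the ribosome along the construct. It starts at gag and reaches gag's stop codon, which you've kept. T2A works only during continuing translation, so the ribosome leaves before reaching it. Being in frame doesn't help, and readthrough or reinitiation should yield very little gp120. That dwarfs any modest 2A effect, because the joined plasmid is effectively a Gag-only plasmid.

Its matching Gag alone is therefore just what I'd expect, and repeating the run would reproduce it. The other groups remain informative: suppression with mixing but not with opposite legs suggests that gp120 acts locally, although that could be in the same cells, neighbouring cells or the draining node.

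I'd delete the gag stop codon, confirm by western blot that transfected cells make both separated proteins at levels comparable to the single plasmids, and repeat. As built, you could conclude nothing about same-cell expression, because that group would scarcely express gp120.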